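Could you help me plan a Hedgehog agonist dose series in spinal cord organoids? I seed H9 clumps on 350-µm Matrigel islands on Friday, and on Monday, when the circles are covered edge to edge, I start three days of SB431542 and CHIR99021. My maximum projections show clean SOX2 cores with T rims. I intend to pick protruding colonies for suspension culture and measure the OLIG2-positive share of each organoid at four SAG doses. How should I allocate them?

Before allocating anything, reslice your stacks into side views. Islands induced when full usually become domes, so you may have few protrusions to pick. Your projections would not reveal this, since domes generally have SOX2 cores and T rims as well.

1. Drop the weekend wait. Seed on Monday, feed on Tuesday morning, and look that afternoon. Induce once most islands are roughly half covered or more, with matrix still exposed. Replace already full cultures with a lighter seeding.
2. Supply fresh 10 µM SB431542 and 3 µM CHIR99021 daily for three days.
3. Select colonies with a distinct central outgrowth on a flat base. Domes might make organoids too, but mixing shapes could blur your dose response.
4. Lift them gently without enzymes into separate low-attachment wells with 20 ng/mL bFGF for six days.
5. Randomize colonies from each batch across vehicle and all four doses, and repeat with independent batches. Keep island diameter fixed, because it affects the ventral share.

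The ideal coverage is unsettled, so first try about 50%, 70% and 90% beside full islands, choosing by day-three protrusion frequency and height.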